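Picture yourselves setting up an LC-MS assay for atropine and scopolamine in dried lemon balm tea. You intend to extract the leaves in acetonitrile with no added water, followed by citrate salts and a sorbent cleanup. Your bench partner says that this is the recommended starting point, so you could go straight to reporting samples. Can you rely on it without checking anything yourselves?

No, although you are starting in the right place. In citrate QuEChERS of herbal tea, tropane alkaloid spikes give larger peaks with acetonitrile alone than with equal volumes of water and acetonitrile. But think about where a spike sits. You pipetted it onto the leaves, whereas real contamination is held inside plant fragments. Spikes cannot tell you which extraction gets that alkaloid out. So run both versions on your own tea, including naturally contaminated material, with acetonitrile volume, salts and shaking matched. Begin dry, and add water only if that comparison supports it.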